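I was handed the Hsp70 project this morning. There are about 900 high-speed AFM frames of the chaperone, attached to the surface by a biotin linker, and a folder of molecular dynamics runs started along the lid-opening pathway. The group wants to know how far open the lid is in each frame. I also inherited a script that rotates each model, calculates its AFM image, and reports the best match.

That script assumes the protein holds still, but on a linker it can shift between lines. The best match might explain the frayed edges and miss the lid. Restricting tilt won't cure that.

So I need training images that fray the same way. I'll cluster the snapshots into states, vary tip and pose, and render clean and jittered copies. Each line gets a new Gaussian offset from the original pose, with standard deviations of 0.9 nm laterally, 2.5° in tilt, and 5° in-plane, clipped at 1.2 nm, 5°, and 10°. I'll add 0–0.3 nm white noise. Too little jitter is the costly mistake, so I'll compare with our worst frames and lean high.

A million min–max-scaled pairs should get a vision transformer classifying and denoising, with cross-entropy plus 100 × mean squared error as its loss. Then I'll zero backgrounds, center, crop, classify, and finally orient the chosen state's central structure on the denoised image.

Simulated accuracy may flatter me. I'll reserve whole trajectories for testing and check that attention lands on the lid in real frames.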